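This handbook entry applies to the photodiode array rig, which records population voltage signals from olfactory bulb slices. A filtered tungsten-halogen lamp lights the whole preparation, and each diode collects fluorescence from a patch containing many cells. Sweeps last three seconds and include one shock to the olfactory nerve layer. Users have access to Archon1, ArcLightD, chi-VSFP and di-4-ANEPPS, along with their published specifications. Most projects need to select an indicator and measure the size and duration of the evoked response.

Select indicators using measurements made on this rig. Photostability in single cells under a laser does not predict the drift of a lamp-lit tissue average. Despite its reputation, Archon1 can be the dimmest option and fade the most. Budget for several percent per sweep, compared with a couple of percent for ArcLightD and around one percent for the other two. These expectations rest on little evidence and may change with filters or expression level.

1. **Record sweeps without a shock in every field.** Match the illumination and duration of the experimental sweeps, because these records supply your correction. Keep an extra one for validation.
2. **Measure loss before filtering.** Use DC-coupled signals with the dark offset removed, since AC coupling hides slow changes. Calculate 100 × (F_start − F_end) / F_start. Log resting brightness and absolute loss as well, to show whether a large percentage merely reflects a dim preparation.
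3. **Record unlabeled slices through each filter set.** A diode collects everything that fluoresces in its patch, and the lamp excites Archon1 weakly. Fading autofluorescence could therefore account for much of the drift. That explanation is unproven, and this control estimates the background's contribution.
4. **Correct each diode separately.** Calculate (stimulated trace − unstimulated trace) / resting fluorescence. Alternatively, subtract an exponential fitted outside the response. Leave a generous gap after the shock, because population signals decay over hundreds of milliseconds, more slowly with ArcLightD, and any tail included will bias the fit.
5. **Correct the extra unstimulated sweep in the same way.** It should come out flat. Whatever remains sets the limit on interpretation, so distrust apparent hyperpolarizations or other slow features of that size or smaller.
6. **List response size and drift separately.** Archon1 may give the largest response among the proteins while still drifting by more than that response in one sweep.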